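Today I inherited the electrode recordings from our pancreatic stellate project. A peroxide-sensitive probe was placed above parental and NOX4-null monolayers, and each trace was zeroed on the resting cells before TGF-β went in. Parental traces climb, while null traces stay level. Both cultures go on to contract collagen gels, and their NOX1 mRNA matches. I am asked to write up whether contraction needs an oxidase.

Zeroing erased what I need most. Those level traces could sit above the parental baseline, with NOX1 supplying peroxide at unchanged expression while its partner p22phox rises. I'll record again against cell-free medium, calibrate with peroxide standards, and compare absolute output per milligram of protein in all four conditions. Then I'll blot p22phox, NOXO1 and NOXA1. If null output is high, I'll transiently silence NOX1 and see whether peroxide and contraction both drop. Labs disagree about this compensation, so I must test it here before claiming anything.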